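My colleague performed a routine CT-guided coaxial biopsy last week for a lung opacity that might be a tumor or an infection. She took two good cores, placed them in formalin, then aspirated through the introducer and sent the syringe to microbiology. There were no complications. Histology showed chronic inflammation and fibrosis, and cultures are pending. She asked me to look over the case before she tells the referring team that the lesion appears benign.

Cores and aspirates miss partly different cancers. Although cores are the better single specimen, a well-formed one can contain only reactive tissue while the aspirate carries malignant cells. Here nobody looked for those cells, because microbiology received the whole syringe.

She should report that no malignancy was identified in the cores. If imaging remains suspicious, the patient needs further biopsy or surgical assessment, even if an organism grows, since tumors can be infected.

Next time, she should aspirate just as she did, after the last core and before removing the introducer, but divide the sample. Sterile, unfixed portions go for culture and, where relevant, tuberculosis PCR. The rest goes into formalin for a paraffin cell block, however convincing the cores look. Both laboratories should agree on minimum volumes, and cancer in either preparation counts as positive.

This takes no further puncture and could prevent around half of missed cancers. That expectation comes from limited retrospective experience, so she should log both results against final diagnoses and see how often the block alone finds the cancer.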